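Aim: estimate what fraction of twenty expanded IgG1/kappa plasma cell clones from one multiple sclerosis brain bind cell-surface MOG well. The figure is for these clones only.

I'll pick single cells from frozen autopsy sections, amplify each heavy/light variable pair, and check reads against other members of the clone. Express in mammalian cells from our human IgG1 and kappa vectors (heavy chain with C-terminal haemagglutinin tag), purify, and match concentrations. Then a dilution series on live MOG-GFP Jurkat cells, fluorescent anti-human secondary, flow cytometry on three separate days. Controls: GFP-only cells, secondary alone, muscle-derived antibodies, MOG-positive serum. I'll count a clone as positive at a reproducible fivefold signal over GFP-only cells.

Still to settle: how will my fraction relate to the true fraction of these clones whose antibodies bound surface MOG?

Recombinant reconstruction works best for antibodies whose specificity resides in a known heavy/light pair and whose constant regions can be reproduced. These clones fit that description. Single-cell picking preserves pairing, and comparison with clonal relatives exposes most amplification errors from autopsy RNA.

The first concern is that rebuilding and tagging could weaken binding. This would matter if the originals were IgM relying on multivalency, or if the modification disturbed the binding site. Here IgG1/kappa is rebuilt as IgG1/kappa, retaining the hinge, bivalency and somatic mutations. The tag lies at the far end of the Fc, and differences in Fc glycosylation chiefly affect effector functions, which this assay does not require. Turning a good binder into a negative would take a large loss of affinity, and these changes are unlikely to cause one.

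The second concern is whether the target resembles native MOG. Live human Jurkat cells should display folded, glycosylated, membrane-anchored protein, assuming the usual full-length human construct with intracellular GFP. Oligodendrocyte-specific presentation could matter for an occasional antibody, but is unlikely to hide many good binders. The positive serum confirms surface display, while GFP-only cells account for nonspecific binding.

The measured fraction should therefore closely match the true fraction of these clones that bound surface MOG well, with no substantial bias from reconstruction. Weak binders may miss the fivefold cutoff, so it could understate binding of any strength. Each clone contributes five percentage points, and a low or zero result should be accepted as a real finding about these clones.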